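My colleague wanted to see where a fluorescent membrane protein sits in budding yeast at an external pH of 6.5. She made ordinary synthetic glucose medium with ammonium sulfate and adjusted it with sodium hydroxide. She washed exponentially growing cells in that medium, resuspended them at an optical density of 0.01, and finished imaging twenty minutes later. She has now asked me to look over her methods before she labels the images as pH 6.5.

Her procedure is sound, and she can use that label.

The concern with ammonium medium is that acid builds up as cells consume nitrogen and multiply. Over a day or two, a culture reaching high density can end up below pH 4, whatever its starting value. Had she needed such a culture, I would have suggested ammonium sulfate and urea at 2.5 g/L apiece, plus a little citrate-phosphate. That combination limits drift while avoiding the slow growth possible with urea alone and the lag that stronger buffer causes near neutrality.

What settles this review is that her cells were very dilute and spent only twenty minutes in fresh medium. They could consume only a negligible amount of ammonium, and the phosphate already in the nitrogen base readily absorbs so little acid. Washing also removed the spent medium from the preculture.

She should analyze the images as they are and report the density, exposure time and starting pH. A meter reading of leftover suspension would document the condition, but nothing needs reformulating.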